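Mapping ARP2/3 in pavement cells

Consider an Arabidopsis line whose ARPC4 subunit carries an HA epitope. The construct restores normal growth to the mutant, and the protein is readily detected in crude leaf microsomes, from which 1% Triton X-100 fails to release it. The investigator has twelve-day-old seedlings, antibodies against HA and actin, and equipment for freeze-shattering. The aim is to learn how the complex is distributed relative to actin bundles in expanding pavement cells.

Success depends chiefly on anchoring the complex before aldehyde fixation begins. Although it withstands detergent in microsomes, ARP2/3 can be lost from conventionally fixed cells, presumably because aldehydes capture it too slowly or incompletely. The remedy is MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), which joins amines to thiols and allows dilute Triton to be used. Substituting saponin has not been shown to achieve this.

The working buffer, PEM, contains 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Add MBS from a dry DMSO stock at the last moment, and exclude Tris, glycine and thiols, which react with it. Incubations are at room temperature unless specified.

1. Immerse shoots for 20 minutes in aldehyde-free PEM containing 400 µM MBS and 0.05% Triton.
2. Move them for one hour into PEM containing 200 µM MBS, 2% fresh formaldehyde, 0.5% glutaraldehyde and 0.05% Triton.
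3. Give two 10-minute rinses in PEM containing 0.05% Triton.
4. Blot, sandwich between slides, freeze in liquid nitrogen and fracture between chilled blocks.
5. Rock the fragments for an hour in PBS containing 0.1% Triton.
6. Give two five-minute rinses in PBS containing 50 mM glycine and 0.05% Triton.
7. Apply both primary antibodies in that solution overnight at 4°C, then wash, add secondaries, wash and mount.

The case for MBS is qualitative and comes from a single laboratory, so include untagged plants and tissue prepared without it, all imaged alike. Actin labeling without HA suggests extraction, whereas absence of both suggests an unopened cell.

Good preparations show granular patches, nuclear signal and puncta about 0.4–4 µm across. Contact with a bundle does not prove nucleation. The procedure suits vacuolated cells and is unreliable in densely cytoplasmic ones, such as young trichomes. Any conclusions about organelle shape require live imaging or high-pressure freezing.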